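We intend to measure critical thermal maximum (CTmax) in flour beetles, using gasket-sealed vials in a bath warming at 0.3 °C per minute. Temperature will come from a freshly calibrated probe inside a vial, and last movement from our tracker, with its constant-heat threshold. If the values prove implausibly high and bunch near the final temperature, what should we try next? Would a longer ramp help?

A faulty thermometer would be most people's guess, but your calibration makes that unlikely. More telling is that you seek the last signal above a noise level defined in another kind of run. If noise keeps clearing that level, the apparent finish simply follows the end of observation.

Bubbles could thus keep a comatose beetle "moving", and a longer ramp might only exaggerate its tolerance further.

In flies, a static threshold can overestimate ramp CTmax despite scoring static knockdown early, probably because false detections after coma dominate. For beetles this is a suspicion, and each assay type needs its own test. First watch a subset of videos and subtract your endpoints from the software's. Then run dead beetles through the full ramp. If I'm right, the differences should be positive and the dead beetles should register activity. In that case, reset the threshold from those recordings, rescore, and compare with your manual values again.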